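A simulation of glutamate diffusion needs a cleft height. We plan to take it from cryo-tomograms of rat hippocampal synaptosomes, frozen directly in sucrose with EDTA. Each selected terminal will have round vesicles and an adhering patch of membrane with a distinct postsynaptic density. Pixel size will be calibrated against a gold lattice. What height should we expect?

A magnification error would spoil any distance, but the calibration takes care of that. Less secure is the use of a remnant to supply a dimension of the whole. Parts that cling together through isolation may settle at a new separation while each still looks normal.

The remnant here is the postsynaptic patch, standing in for a whole spine. If it sits too far from the terminal, the model will release glutamate into too large a volume and underestimate its concentration.

Provisionally, expect about 40 nm, roughly 30% more than the intact 31 nm, however distinct the density. That would lower the concentration in a disc of given radius by nearly a quarter. Other isolation protocols may not widen the cleft, so use an internal control: terminals with a sealed postsynaptic compartment, which stay near 32 nm. Both kinds remain in the supernatant after ten minutes at 800 g. Measure them separately, confirm that the sealed ones match intact synapses, and give the simulation the sealed value.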